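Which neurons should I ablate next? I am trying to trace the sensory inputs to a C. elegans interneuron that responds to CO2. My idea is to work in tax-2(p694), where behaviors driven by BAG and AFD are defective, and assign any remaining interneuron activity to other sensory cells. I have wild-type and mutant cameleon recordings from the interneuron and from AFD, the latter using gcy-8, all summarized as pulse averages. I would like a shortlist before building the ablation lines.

Keep AFD on the shortlist. Your logic requires it to be silent, and although p694 abolishes BAG's CO2 response, AFD still responds. This is a promoter allele, and failed behavior does not show complete loss of function in a cell. AFD's late rise is actually larger in p694, while the null tax-2(ot25) has none. Even the null leaves part of the response, so neither strain substitutes for removing AFD.

Establish what AFD still does before assigning inputs.

1. Move your existing sensors into ot25, so that you can compare null, p694, and wild type. Verify the alleles by sequencing.
2. Save weakly fluorescent offspring for genotyping. The null turns down gcy-8, and selecting for brightness can lose the homozygotes. Check the interneuron sensor's promoter too.
3. Quantify baseline fluorescence, give the null longer exposures, and pair each mutant with wild type at the same settings.
4. Collect around 10–20 animals per genotype on several days, with mock switches and three-minute steps to 3% CO2 in 21% O2.
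5. Drop the pulse averages, which can make an active AFD look quiet when its dip and rise cancel. Use (Rf − R0)/R0 on YFP/CFP three times. Score the dip at 10–30 s after onset against 30–10 s before it. Score the rise in the pulse's closing 30 s against the 30 s preceding onset. Score the spike at 8–16 s after removal against 16–8 s before it. In each pair, the earlier window is R0. Refine the windows on your controls.
6. Accept a phase as missing only if its wild-type amplitude would be visible through that strain's noise.

Now compare timing. Wherever AFD and the interneuron both retain a phase, AFD remains a candidate input, which ablation can test.

Losses seen with both alleles, as the dip appears to be, are safest to build on. The conflicting late rise could come from leftover expression, other affected neurons, strain background, or sensor level. That remains open, so try cell-specific rescue, checking its promoter as well, before resting a wiring diagram on it.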